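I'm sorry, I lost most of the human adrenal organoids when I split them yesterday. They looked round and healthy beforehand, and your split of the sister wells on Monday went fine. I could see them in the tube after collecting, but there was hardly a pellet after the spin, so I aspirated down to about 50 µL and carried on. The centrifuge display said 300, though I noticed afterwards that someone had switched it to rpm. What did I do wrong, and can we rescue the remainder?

It was almost certainly the spin. On a typical benchtop rotor, 300 rpm is only about 10 to 20 × g rather than 300 × g, so the organoids probably stayed suspended and went out with the supernatant. It's an easy thing to miss on a shared centrifuge.

What you plated may well recover, since a slow spin does no harm. Look through the wells today for bright, intact fragments. If there are some, leave them in place with 10 µM Y-27632 for two or three days and feed as usual. If they're very sparse, let them recover and then pool them into one small well. For adult adrenal cells, use a low-adhesion well without matrix so they can reaggregate, as they're easily lost when passaged from Matrigel domes. Anything in the vacuum trap is gone, but check the original wells for stragglers if they still have medium on them.

Give them a week or two, and don't split until they're clearly growing. Monday's sister wells are our fallback, so let's keep those safe and freeze some early, since adult cultures slow after about passage three.

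Next time, check the units and spin at 300 × g for five minutes at 4°C, using tubes and tips rinsed with 1% BSA. Pipette the supernatant into a second tube and keep it until you've seen organoids in the new wells. If the pellet looks too small or sits under a hazy layer of any matrix you've used, add cold medium, mix and spin again.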